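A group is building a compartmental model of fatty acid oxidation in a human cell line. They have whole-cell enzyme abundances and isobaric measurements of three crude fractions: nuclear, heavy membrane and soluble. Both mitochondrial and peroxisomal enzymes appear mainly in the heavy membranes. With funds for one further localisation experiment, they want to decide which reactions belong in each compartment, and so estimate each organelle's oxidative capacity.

The model needs correct locations, and the way to obtain them follows from how a profile arises.

A protein travels with its organelle. Its normalised signal in fraction i is p(i) = signal(i) / total signal. Two organelles are therefore distinguishable whenever their profiles differ reproducibly, even if no fraction is pure.

An equilibrium gradient seems the obvious improvement, but particles stop where their density matches the medium, regardless of size. On 8–18% iodixanol, these organelles can stop close together. Denser gradients after pelleting separate them well in mouse liver, but that may not transfer to cultured cells.

During pelleting, by contrast, rate ∝ diameter² × (particle density − medium density). Mitochondria span roughly 0.4–2.5 µm and peroxisomes 0.4–0.8 µm. Doubling diameter quadruples the rate, all else being equal. One hard spin collects both and hides that difference, whereas many graded spins record it. This leads to the procedure.

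1. Preserve the particles by lysing gently in isotonic, detergent-free sucrose, and clear at 200 × g.
2. Sample the range of rates with nine successively harder spins, ending near 120,000 × g. Keep every pellet and the final supernatant.
3. Quantify each replicate in one isobaric multiplex and calculate p(i).
4. Inspect early and later principal components. On full profiles, divide the mean Euclidean distance between marker sets by each set's mean internal distance. Values near one indicate poor resolution.
5. Examine peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion, the likeliest weak pairs, and compare endosomes with peroxisomes.
6. Merge unresolved classes, classify, and check cross-validated marker F1 scores.
7. Fix only confident locations in the model, and test alternative placements for the others.

The size explanation is plausible but untested, and results vary between laboratories. Confirm in a pilot that the two marker profiles diverge before spending the budget.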